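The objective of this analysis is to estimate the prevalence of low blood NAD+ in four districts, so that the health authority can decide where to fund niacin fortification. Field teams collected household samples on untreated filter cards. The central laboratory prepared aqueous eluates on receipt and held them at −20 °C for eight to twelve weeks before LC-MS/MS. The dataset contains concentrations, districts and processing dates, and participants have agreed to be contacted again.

Counting results below the cutoff would ordinarily give prevalence, but here it could hide need, because NAD+ in frozen aqueous eluates can increase twofold or more. We will classify readings above the cutoff as indeterminate and apply no correction factor, since the increase varies and is uncharacterised in deficiency.

Prevalence will come from repeat sampling on refrigerated guanidinium-coated cards, eluted promptly with labelled internal standard and brought to 67% acetonitrile before storage. Districts will be ranked only once stored cards and extracts, including low samples, each measure within 85–115% of their initial values.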